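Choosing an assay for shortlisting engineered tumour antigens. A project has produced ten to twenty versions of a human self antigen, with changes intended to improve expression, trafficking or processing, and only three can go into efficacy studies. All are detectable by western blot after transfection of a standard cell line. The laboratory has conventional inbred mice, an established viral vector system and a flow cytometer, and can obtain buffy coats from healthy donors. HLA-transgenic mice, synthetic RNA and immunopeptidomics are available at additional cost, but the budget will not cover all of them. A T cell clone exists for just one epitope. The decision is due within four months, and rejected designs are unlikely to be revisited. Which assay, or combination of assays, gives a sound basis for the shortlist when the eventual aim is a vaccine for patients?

I'd base the shortlist on antigen presentation by human dendritic cells, spending the extra money on synthetic RNA and focused immunopeptidomics. Your modifications are meant to put more native peptide on human HLA, so measure that. Western blots cannot, and conventional mice see the antigen as foreign and present it on different MHC molecules. If your vector is adenoviral, it can also hide a design's advantage in mice even at reduced doses, possibly because each transduced cell still makes ample antigen, so don't reject designs on a tie there.

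In the first six weeks, electroporate monocyte-derived dendritic cells with each design as RNA, starting around 5 micrograms per million cells and titrating down. Use at least three donors carrying the clone's restricting allele, and measure clone activation by flow cytometry after overnight coculture. Include wild type, irrelevant RNA and peptide-pulsed controls, plus a cotransfected reporter for delivery. Compare the RNA dose needed for half-maximal activation, since saturating doses make everything look alike.

Use that screen to reach about six designs, but remember that it reports on only one epitope. Keep the best representative of each engineering strategy, and don't penalise designs that alter that epitope or deliberately favour the other HLA class.

Spend the next two months comparing those six with wild type by immunopeptidomics in two or three HLA-diverse donors, including class II if trafficking was changed. Book the facility and pilot wild type immediately, because cell numbers are the likely constraint. Samples can need tens of millions of cells, and HLA-typed B cell lines are a workable fallback. Choose three designs that consistently present more native peptides, particularly those also found on tumours, and that represent at least two mechanisms. Use the remaining weeks to confirm expression from your vector.

Presentation does not prove that patients have T cells able to respond, but priming from healthy donors is too variable to rank twenty designs, so reserve it for finalists. HLA-transgenic mice are the better purchase if the designs depend mainly on secretion or cross-presentation in vivo, although they usually won't model tolerance to the human antigen.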